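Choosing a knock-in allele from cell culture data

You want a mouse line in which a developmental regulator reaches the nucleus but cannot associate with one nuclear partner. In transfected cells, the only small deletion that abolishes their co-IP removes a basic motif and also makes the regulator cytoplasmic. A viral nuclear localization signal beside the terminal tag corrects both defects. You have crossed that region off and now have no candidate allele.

Likely problem: The region was discarded too early. The added signal resembles the deleted motif and may replace it in binding, wherever it is attached. This explanation is untested, but rescue alone cannot exclude a binding role. A full alanine replacement would also block import and leave you needing the same rescue.

Remedy: Return to the intact regulator with no extra signal. Match the motif to the four-residue classical monopartite core, in which importin relies on positions one, two and four. Substitute position three with alanine and, separately, with a milder residue, preferably one from a nuclear paralog that binds poorly. For a bipartite or nonclassical signal, identify tolerant positions first. Image the mutants, then compare their co-IPs with wild type and the deletion.

Decision: A substitution that preserves nuclear localization but loses the partner is your candidate allele. If neither does, the motif's role remains unresolved, because its basic residues may support both import and association. Overexpression co-IPs establish neither direct contact nor importance in the mouse, so recheck localization and association in edited cells before making animals.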